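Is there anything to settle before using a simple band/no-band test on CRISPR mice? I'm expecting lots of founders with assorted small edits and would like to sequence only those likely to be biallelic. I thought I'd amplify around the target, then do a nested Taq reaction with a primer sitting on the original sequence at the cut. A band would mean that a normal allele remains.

A band can also come from an edited allele. With the usual 1.5 mM MgCl₂, Taq can extend your primer despite a small indel, so some of your biallelic founders may never reach the sequencing pile.

Bring the inner reaction down to 0.8–1.0 mM, which in mice shuts out most indels near the cut, possibly by making mismatched priming less stable. Simply annealing hotter can be sufficient too. Reports from different labs disagree, so give each a trial with your primers.

Make three first-round templates: wild type, a sequence-verified mutant with a one-base indel near the cut, and that mutant with 1% wild type mixed in. Try them at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, using magnesium-free buffer and fixed dNTPs. Don't just pick the lowest, as it can wipe out real wild-type signal. Also try your normal mix over a range of annealing temperatures, including four degrees above the Tm.

Use the setting that, run after run, detects the 1% sample and leaves the pure mutant lane empty. Put those controls on every plate, and sequence founders that give only the outer product.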